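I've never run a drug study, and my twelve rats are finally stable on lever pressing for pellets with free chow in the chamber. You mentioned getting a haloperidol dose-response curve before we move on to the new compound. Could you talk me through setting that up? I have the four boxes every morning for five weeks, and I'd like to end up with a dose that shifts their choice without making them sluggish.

I'd give every rat vehicle and 0.05, 0.1 and 0.15 mg/kg haloperidol in a Latin square, injected intraperitoneally at 1 ml/kg, 50 minutes before a 30 minute session. Dissolve it in 0.3% tartaric acid, which is also your vehicle.

Use week one to habituate them to injections, then test once weekly, with drug-free training between to confirm baseline recovery. Run three squads, staggering injections, with doses coded.

Record presses and chow eaten, allowing for spillage. You want the lowest dose that reduces pressing while increasing chow intake, probably around 0.1 mg/kg. If both fall, suspect motor impairment. Spontaneous movement can drop even while well-practised actions hold up, so check for sluggishness with five minutes in an open field straight after every test, including vehicle. If even 0.05 slows them, try 0.025.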